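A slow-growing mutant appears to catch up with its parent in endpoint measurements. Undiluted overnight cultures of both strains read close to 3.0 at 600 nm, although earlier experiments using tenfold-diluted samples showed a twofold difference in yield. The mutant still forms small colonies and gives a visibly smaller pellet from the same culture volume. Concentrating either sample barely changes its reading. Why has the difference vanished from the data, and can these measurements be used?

The spectrophotometer has almost certainly reached its ceiling. At a reading of 3.0, only 0.1% of the light reaches the detector, and stray light and multiple scattering make different densities look alike. The lack of response to concentration confirms saturation, while the smaller pellet suggests that the yield difference remains.

These readings cannot be used to compare yields or corrected afterward. The earlier diluted measurements remain valid if they fell within the linear range. Repeat the endpoint as follows.

1. Mix each culture thoroughly and dilute it tenfold and twentyfold in medium, using the same medium as the blank.

2. Aim for readings of about 0.1 to 0.5, diluting further if necessary.

3. Multiply by the dilution factors. Agreement within about 10% indicates that both readings are in range.

4. Compare at least three independent cultures per strain, started at the same density and sampled at the same time.

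If the readings came from growth curves, the early points within the linear range can still provide growth rates. Should properly diluted readings disagree with pellet size, measure dry weight, since changes in cell size or shape also affect scattering.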